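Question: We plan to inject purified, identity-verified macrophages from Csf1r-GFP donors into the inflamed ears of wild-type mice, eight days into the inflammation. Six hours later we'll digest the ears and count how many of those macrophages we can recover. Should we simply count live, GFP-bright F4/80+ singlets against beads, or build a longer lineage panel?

Best answer: Letting a couple of markers define a cell type is risky when other cells in the sample can display them, because those cells join the total. That can happen in the inflamed skin of a Csf1r reporter mouse. Late-accumulating Ly6G+ cells, probably not descended from monocytes, can express GFP, F4/80 and CD68 and look mononuclear. There you'd need Ly6G/Ly6C staining, ideally backed by a CX3CR1 reporter.

To express GFP, however, a cell must carry the transgene, and your recipients are wild type. Whatever their own infiltrate does with F4/80, it cannot switch on a reporter it lacks. The only cells that have one are the macrophages you put in.

Use the short panel. Gate live singlets, take the GFP-bright F4/80+ events, and convert to cells per ear with your beads.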